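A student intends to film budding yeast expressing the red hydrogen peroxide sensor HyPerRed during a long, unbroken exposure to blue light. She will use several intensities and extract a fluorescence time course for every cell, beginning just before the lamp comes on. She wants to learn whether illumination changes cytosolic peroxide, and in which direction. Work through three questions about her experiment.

Continuous blue light dims both HyPerRed and its variant C199S in yeast, but only HyPerRed is brightened by peroxide.

Question 1. What will her sensor traces look like if peroxide increases?

Answer: They will be level for a couple of minutes and then fall, probably because bleaching exceeds the brightening. Dividing by starting fluorescence alone would wrongly suggest that peroxide is decreasing. The increase shows only as a gentler fall than that of C199S.

Question 2. What should she measure and calculate?

Answer: She should film separate C199S cells at each intensity with unchanged settings and timing. After scaling all cells to their own pre-illumination values, she calculates R = scaled sensor value ÷ mean scaled C199S value at the same time and intensity. Provided that both probes fade by the same fraction, R above 1 shows a relative increase in peroxide.

Question 3. Could a decay curve fitted to the sensor replace the extra cells?

Answer: Such a fit can swallow the slow, real signal she is seeking. She should grow the C199S cells and base her conclusion on R.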